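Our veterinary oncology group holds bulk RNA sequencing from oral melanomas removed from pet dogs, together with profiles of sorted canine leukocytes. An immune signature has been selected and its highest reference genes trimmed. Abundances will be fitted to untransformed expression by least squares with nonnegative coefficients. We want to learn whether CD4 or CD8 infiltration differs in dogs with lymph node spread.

Nodal status will be analyzed only after the separation of the T cell subsets has been examined. Their profiles are similar, and a signature gene that a melanoma expresses at an extreme level can dominate the fit, inflating one estimate at the other's expense. That gene may look ordinary in leukocytes and so survive reference trimming.

The trigger for correction will be a Pearson correlation of -0.3 or lower between CD4 and CD8 estimates across dogs. If it is met, each melanoma will contribute its most expressed remaining signature gene to a shared exclusion list. We will remove the entire list from every tumor and leukocyte profile and estimate abundances again. Rounds will continue until the correlation is above -0.3. Each subset's final estimates will then be compared by nodal status.

This threshold is a heuristic borrowed from human tumors, so we will check against subset staining and preserve any inverse relationship that staining confirms. The report will list excluded genes and correlations before and after. Persistent anticorrelation or loss of distinguishing markers will restrict conclusions to total T cells.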